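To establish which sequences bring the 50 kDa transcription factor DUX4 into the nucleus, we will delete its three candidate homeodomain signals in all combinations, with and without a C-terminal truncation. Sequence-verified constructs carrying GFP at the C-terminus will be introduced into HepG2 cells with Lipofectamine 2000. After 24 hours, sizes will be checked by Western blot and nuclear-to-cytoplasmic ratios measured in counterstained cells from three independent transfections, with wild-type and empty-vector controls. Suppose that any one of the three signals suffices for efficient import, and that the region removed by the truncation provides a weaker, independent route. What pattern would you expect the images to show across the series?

Following the fusion from translation to image, I would first ask whether GFP changes its route. The tag would have to mask a signal or misfold the protein, which is unlikely at the opposite end from the homeodomains, and your wild-type fusion checks that import survives. At roughly 77 kDa, the fusion also diffuses through nuclear pores slowly, which helps you.

Next, the fluorescence could part company with DUX4 through cleavage, but enough free GFP to flatten the ratios would show on an anti-GFP Western. Truncated fusions are smaller and may leak into the nucleus more readily, with some retention by DNA binding. That can raise your baseline, but is unlikely to imitate efficient import.

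You should therefore see strongly nuclear fluorescence for wild type and all single and double deletions, with or without the truncation, since each retains a sufficient signal. The truncation alone should change little. The full-length triple deletion should show clearly more cytoplasmic fluorescence while keeping some nuclear enrichment through the weaker route. The triple deletion plus truncation should give the lowest ratio, looking evenly distributed or mainly cytoplasmic, though not necessarily excluded from the nucleus. The difference between those last two constructs reveals the C-terminal contribution.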